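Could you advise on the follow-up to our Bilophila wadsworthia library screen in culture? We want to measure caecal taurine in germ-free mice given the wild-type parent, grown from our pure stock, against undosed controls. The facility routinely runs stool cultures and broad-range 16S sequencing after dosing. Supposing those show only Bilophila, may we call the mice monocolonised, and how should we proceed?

Yes, you may. That description becomes risky when mice receive a library pooled after conjugation, since E. coli can then be found in stool DNA while a Bilophila-specific qPCR reveals nothing amiss. Your parent stock never went through a mating, and the facility's cultures and 16S sequencing are able to pick up other bacteria.

Dose as planned, keep the normal monitoring, and collect caecal contents from both groups on the same schedule. Compare their taurine concentrations and, with the monitoring results you describe, report the dosed mice as monocolonised.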